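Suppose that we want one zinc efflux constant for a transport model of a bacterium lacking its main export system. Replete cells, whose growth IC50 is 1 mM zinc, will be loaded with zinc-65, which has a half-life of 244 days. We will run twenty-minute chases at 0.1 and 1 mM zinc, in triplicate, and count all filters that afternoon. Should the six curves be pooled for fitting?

Radioactive decay is the usual worry, but a few hours are negligible against this half-life.

The more serious matter is that pooling assumes the measuring procedure leaves the cells alone at either strength. Any condition imposed on a living preparation can alter the behaviour it was meant to expose, even when the records look tidy. Cultured heart cells, for example, are electrically paced to make their beats comparable, yet pacing can hide genetic differences in beat duration, probably by cutting short the voltage drift between beats.

Here the imposed condition is extra zinc, and the stronger chase reaches the IC50. Influx may then outrun export, inhibiting the cells or diluting the tracer that competes for their exporters. A pooled constant would probably be too low, with a real dose effect mistaken for scatter.

The two chases are different doses, and the stronger can lower measured efflux by about 40%, although the evidence is narrow. Fit each separately to C(t) = C0 × exp(−kt), and compare both k and the fraction of label retained. Measure total cellular zinc by ICP-MS before and after each chase, since radioactivity cannot reveal unlabeled metal. If 1 mM gives slower loss and a far larger zinc content, classify it as overload, without claiming that total export fell. Give the model the 0.1 mM value, described as a net rate because some tracer uptake continues.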